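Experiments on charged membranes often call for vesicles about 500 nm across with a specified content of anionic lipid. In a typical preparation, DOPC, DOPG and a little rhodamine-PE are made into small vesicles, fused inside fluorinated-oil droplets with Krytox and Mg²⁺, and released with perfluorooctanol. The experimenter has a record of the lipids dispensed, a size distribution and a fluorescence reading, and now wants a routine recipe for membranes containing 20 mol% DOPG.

Dispensing 20% DOPG will not give that membrane. Hydration and extrusion preserve lipid ratios, but droplet fusion and release retain DOPC and rhodamine-PE only about a third as well as DOPG, possibly through loss into the oil. Expect roughly 40% DOPG and a more negative zeta potential. The starting mix must allow for these unequal losses.

1. Establish fusion. Combine small vesicles at 5.4 mM lipid and 20 mM Mg²⁺ with two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant. Homogenize at about 29,000 rpm for three minutes, then release.
2. Check sizes. A peak below 200 nm suggests unfused vesicles, caused by too little Krytox and Mg²⁺ or too much lipid for the droplet surface. At 13,000 rpm, use about 3 mM lipid.
3. Measure retention, on which everything else depends. Analyze a pilot product and its starting mix by LC-MS with internal standards. Divide each lipid's final standardized signal by its initial one, then divide by the same ratio for DOPG to obtain rᵢ.
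4. Convert target fractions tᵢ into starting fractions with xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Lacking pilot data, use 1 for DOPG and one third for the others. A 79:20:1 DOPC/DOPG/dye target then needs proportions of 237:20:3, or about 7.7% DOPG.
5. Bracket the estimate with, say, 5%, 8% and 11% DOPG. Watch the yield, which can fall as starting DOPG is reduced.
6. Remeasure the finished composition. Compare zeta potential with extruded standards in the same buffer as supporting evidence only, since residual Krytox or Mg²⁺ could shift it. Avoid rhodamine calibration against the starting vesicles, which underestimates DOPG about threefold.

The one-third figure rests on limited evidence, and the correction is an untested extrapolation, so the last step is essential. Recalibrate whenever lipids, surfactants or droplet sizes change. Where exact composition matters more than size, use extrusion.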